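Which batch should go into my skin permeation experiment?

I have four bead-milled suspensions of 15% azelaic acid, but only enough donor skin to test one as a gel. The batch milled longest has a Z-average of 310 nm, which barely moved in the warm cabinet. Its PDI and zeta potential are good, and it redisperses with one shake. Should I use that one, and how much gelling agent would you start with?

Those readings come from a diluted sample dominated by nanoparticles, so they can hold steady while sparse needles grow and settle. Your finest batch may be the most vulnerable, because smaller particles dissolve more readily and feed large crystals, particularly in warmth.

Before making any gel, examine all four, redispersed and undiluted, under a microscope at 200× and 500×. Check them fresh and after ten days sealed at room temperature and 40 °C. Reject any with needles longer than 2 µm, whatever the Z-average. Choose among the survivors, then check again in the gel before using your skin.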